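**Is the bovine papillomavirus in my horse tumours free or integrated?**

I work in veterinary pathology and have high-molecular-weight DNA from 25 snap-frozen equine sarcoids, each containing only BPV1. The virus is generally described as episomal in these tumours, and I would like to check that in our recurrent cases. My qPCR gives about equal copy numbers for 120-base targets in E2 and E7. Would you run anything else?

Yes. Equal counts show only that those 120 bases of E2 are unbroken. A circle opened in L1 would give the same result.

Span everything from E1 to the end of L1 with about five BPV1 amplicons, each 1–2 kb. Quantify them and a matching-length E6/E7 reference on separate standard curves, then judge each tumour by its lowest amplicon-to-reference ratio.

This approach comes from human cervical testing, so its accuracy in sarcoids is uncertain. Derive your cutoff from intact controls, and sequence junctions in low-ratio tumours, since deleted episomes also lose signal.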